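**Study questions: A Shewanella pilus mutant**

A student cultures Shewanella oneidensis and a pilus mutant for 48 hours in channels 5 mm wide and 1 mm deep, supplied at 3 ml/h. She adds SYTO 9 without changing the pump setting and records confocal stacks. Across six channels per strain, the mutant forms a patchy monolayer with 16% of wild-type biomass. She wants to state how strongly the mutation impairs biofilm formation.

**1. Does lying on the glass show that these cells are attached?**

No. Wall shear is 6μQ/(wh²). With a viscosity of 0.001 Pa·s and a flow of 8.3 × 10⁻¹⁰ m³/s, it is about 1 mPa, which may leave settled cells undisturbed. SYTO 9 labels them even when dead.

**2. How could this affect her estimate?**

It would understate the impairment. Supposing three quarters of the mutant signal were loose and the wild type firmly attached, an apparent sixfold defect would really be 25-fold. The actual share is unknown until tested, and all six channels carry the same bias.

**3. What should she do?**

She should raise the flow gradually in spare wild-type channels, choosing a rate and time that remove drifting cells and leave biomass steady without ripping structures. Every channel then gets that same flush with complete medium at growth temperature, with matching fields viewed before and after. Back at 3 ml/h, she should stain with SYTO 9 plus propidium iodide and compare what is both retained and viable.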